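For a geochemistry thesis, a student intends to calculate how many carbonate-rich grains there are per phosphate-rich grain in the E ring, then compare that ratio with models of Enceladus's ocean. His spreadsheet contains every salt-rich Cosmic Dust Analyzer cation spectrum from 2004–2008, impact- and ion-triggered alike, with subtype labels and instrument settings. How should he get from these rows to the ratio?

The spreadsheet pools two ways of starting a recording. Some spectra begin on the impact charge, but most salt-rich ones begin when an ion species, usually Na⁺, reaches the multiplier. Recognized phosphate-rich grains belong disproportionately to the first group, and this carries through to any ratio that includes them.

Start by splitting the rows by trigger mode. Let T be the salt-rich total, with C carbonate-rich and P phosphate-rich spectra. Let N, Cᵢ and Pᵢ be the corresponding impact-triggered counts.

Across the whole class, the two shares are C/T and P/T. Dividing one by the other gives

R = C/P.

Among impact-triggered spectra, the shares are Cᵢ/N and Pᵢ/N, giving

Rᵢ = Cᵢ/Pᵢ.

The totals cancel, which can make the ratio look immune to the choice of denominator. To see why it isn't, define a = Cᵢ/C and b = Pᵢ/P, the impact-triggered fraction of each subtype. Substituting gives

Rᵢ = aC/(bP) = (a/b)R.

The ratios agree only if both subtypes divide between the modes in the same way. For recognized phosphate-rich spectra, b is near one. If the carbonate-rich spectra divide like the class as a whole, a is a little over a third, and R is nearly three times Rᵢ. A model could then fit one ratio and miss the other.

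Next, he should evaluate both ratios from his own counts. Both subtypes must be recounted for Rᵢ, since C/Pᵢ would compare numbers drawn from different sets of recordings. The approximate relative counting errors are √(1/C + 1/P) for R and √(1/Cᵢ + 1/Pᵢ) for Rᵢ.

Restriction has not been shown to give the truer ratio, so the thesis should tabulate both, with their counts and errors. Finally, he should compare every ocean model with each ratio, and reject a model only when it conflicts with both.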